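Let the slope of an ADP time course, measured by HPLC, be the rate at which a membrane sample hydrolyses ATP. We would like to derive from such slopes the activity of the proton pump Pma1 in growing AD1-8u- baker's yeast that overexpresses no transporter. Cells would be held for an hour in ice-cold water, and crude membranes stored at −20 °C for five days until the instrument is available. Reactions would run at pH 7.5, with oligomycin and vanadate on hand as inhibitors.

Both waits come before the reaction, so HPLC sees only the activity that survives them. With 40 µM oligomycin present, write the slope per milligram of protein as

v₁ = fP + T + B.

Here P is Pma1 activity in fresh, unstarved membranes, and f is the fraction surviving handling. T is any other oligomycin-resistant activity that vanadate blocks, and B resists both inhibitors. Adding 400 µM vanadate gives v₂ = B, so

v₁ − v₂ = fP + T.

The subtraction removes B but cannot restore P. In crude membranes from these cells, f is about 0.2 after starvation alone and about 0.5 after freezing and thawing alone. After both, Pma1 is undetectable by phosphate release at pH 7.5. Measuring ADP follows the same reaction, and dividing by an f indistinguishable from zero would only magnify noise.

We must therefore make f equal to 1, so that v₁ − v₂ estimates P, running high by any T. Harvest without starvation, run replicate reactions on unfrozen membranes that day, and schedule the culture around the HPLC booking.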